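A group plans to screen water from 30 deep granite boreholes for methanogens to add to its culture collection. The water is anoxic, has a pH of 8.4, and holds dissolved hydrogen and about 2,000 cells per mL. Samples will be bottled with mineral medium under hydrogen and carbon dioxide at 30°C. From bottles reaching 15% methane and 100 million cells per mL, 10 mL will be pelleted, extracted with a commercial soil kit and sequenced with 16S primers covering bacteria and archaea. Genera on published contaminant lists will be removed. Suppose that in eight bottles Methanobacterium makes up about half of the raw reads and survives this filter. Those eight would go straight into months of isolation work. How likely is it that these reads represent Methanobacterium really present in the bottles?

Is this a low-biomass sample, where kit DNA can dominate? The borehole water is, at 2,000 cells per mL, but the material being extracted is the enrichment. Each pellet holds 10 mL × 10⁸ cells per mL = 10⁹ cells. Trace reagent DNA could hardly supply half the reads against that background.

Does surviving the contaminant filter prove anything? Very little, since a list cannot cover every kit lot. I put the weight on the biomass and the gas.

Could the methane have come from the water itself? Deep groundwater can carry dissolved methane, but degassing would not explain dense growth together with a dominant methanogen signal. Acetogens could grow on hydrogen and carbon dioxide, but they would not yield Methanobacterium reads. Anoxic, mildly alkaline, hydrogen-bearing water and this medium both suit the genus.

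Might the reads have leaked from another sample? Index misassignment and splashes between wells usually contribute a small minority when the recipient has abundant DNA of its own, and every sequenced bottle is dense.

Could extraction or primer bias mislead me? Both can shift proportions, as can 16S copy number, so half the reads need not mean half the cells. They would not create the genus, however, and its tough wall would tend to make it underrepresented. The 16S gene is also adequate for identifying it at genus level.

What about dead cells carried in with the water? The density has risen at least 10⁸ / 2,000 = 50,000-fold, so the original DNA would be swamped.

Where does that leave me? It is almost certain that Methanobacterium is really present and has grown in those eight bottles. I would go ahead with isolation as planned.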